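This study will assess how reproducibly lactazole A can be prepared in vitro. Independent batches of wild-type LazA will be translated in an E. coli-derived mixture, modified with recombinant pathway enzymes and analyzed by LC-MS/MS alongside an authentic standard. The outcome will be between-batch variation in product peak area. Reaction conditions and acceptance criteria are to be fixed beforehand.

Only reactions begun with all five enzymes together will enter the analysis. Azole-first staging, although suggested by related pathways, changes the analyte. It chiefly yields overdehydrated Dha4-lactazole when LazC follows the dehydratase, and underdehydrated Ser10-lactazole when LazC accompanies it.

Each 2.5 µL sample will therefore receive one 12.5 µL addition. This will contain 2 µM each of LazB, LazC and LazF, 1 µM each of LazD and LazE, and Streptomyces tRNA-Glu and glutamyl-tRNA synthetase at 10 and 1 µM, respectively. Its buffer will be 50 mM Tris, pH 8.0, with 10 mM MgCl2, 5 mM ATP and 1 mM DTT. Incubation will last approximately 16 hours at 25 °C.

We will integrate doubly charged ions separately at m/z 701.20 (native), 692.20 (Dha4) and 710.20 (Ser10). The latter two should contribute under 1%, and any excess will be reported and investigated. The coefficient of variation will be calculated solely from the native peak, once its retention time and fragments agree with the standard.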